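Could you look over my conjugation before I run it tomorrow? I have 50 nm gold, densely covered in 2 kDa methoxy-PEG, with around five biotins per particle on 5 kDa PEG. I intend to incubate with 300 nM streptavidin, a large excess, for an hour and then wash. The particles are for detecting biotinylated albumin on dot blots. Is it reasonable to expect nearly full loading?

A hasty verdict that dense PEG must leave your particles empty would be wrong, and would cost you protein or an unnecessary recoating. That problem arises when a few ligands sit on tethers about as long as the surrounding brush. The neighbouring chains then cover them, and streptavidin binding slows by several orders of magnitude.

Your biotins are on 5 kDa chains above a 2 kDa layer, so they already stand clear. An hour with excess streptavidin at 300 nM should bring the available sites close to saturation. Go ahead as you planned.

1. Add the gold slowly to the stirred protein, which discourages streptavidin from linking particles together.
2. Leave the mixture for the hour.
3. Pellet and wash thoroughly, because leftover streptavidin would compete for the biotinylated albumin.
4. Check the spectrum or size distribution for aggregation.
5. Run your usual positive spot alongside a spot of unmodified albumin.

You can describe the loading as nominally up to five streptavidins per particle. Nothing here calls for micromolar protein or a longer incubation.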